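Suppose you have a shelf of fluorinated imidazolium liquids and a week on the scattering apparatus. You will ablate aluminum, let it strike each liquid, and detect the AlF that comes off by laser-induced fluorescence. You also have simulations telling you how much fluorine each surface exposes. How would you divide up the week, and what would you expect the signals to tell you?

It is tempting to let the simulations write your timetable, but changing the anion can overwhelm their prediction. Take bistriflimide as your yardstick. Triflate, with comparable exposure, delivers 10–15 times less AlF. Tetrafluoroborate, with far less exposure, delivers about the same amount.

You can count on that for the ethyl and octyl methylimidazolium salts at 320 K, with 532 nm ablation near 42 joules per square centimeter. Other ions, mixtures and temperatures remain open questions, so test them too.

Here is how. Alternate each liquid with the bistriflimide of the same cation, at the fluence you intend to use. For triflate, make that the high value I just gave. Integrate the signals, take their ratio, and set it beside the simulated ratio. If they are close, plan that pair from the simulation. If they are far apart, plan from your measurement.

Even with the anion fixed, yield need not follow exposure, so any statement about the surface needs a second technique. Spend Monday measuring responses, and let those numbers divide the remaining days.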